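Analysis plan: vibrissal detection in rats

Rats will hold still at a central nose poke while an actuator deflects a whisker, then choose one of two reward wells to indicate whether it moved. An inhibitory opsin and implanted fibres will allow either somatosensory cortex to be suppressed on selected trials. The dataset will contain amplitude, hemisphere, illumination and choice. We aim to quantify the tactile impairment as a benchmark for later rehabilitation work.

Each hemisphere will be compared with its own interleaved light-off trials, at amplitudes including zero and values near threshold. We will not assume that the ipsilateral hemisphere is a baseline. In mice making yes/no whisker reports, silencing it raises "yes" responses, whereas contralateral silencing lowers them, which inflates the difference between sides. Laboratories' results are mixed and our species differs, so we will test for this pattern directly.

Recordings will verify suppression, and sessions with visible light blocked from the brain will test for effects of seeing it.

Outcomes will be raw choice curves, false-alarm rates and d′, calculated as z(hit rate) − z(false-alarm rate). Neither threshold nor fitted slope will stand in for sensitivity. Because bias and sensory loss can coexist, we will examine d′ near threshold even if false alarms change.

The ipsilateral condition will qualify as a control only if both "yes" rates and false alarms are unchanged within narrow intervals. If they shift, we will add bilateral suppression, with both targets mapped and light matched per site, and determine whether the bias cancels before setting any benchmark.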